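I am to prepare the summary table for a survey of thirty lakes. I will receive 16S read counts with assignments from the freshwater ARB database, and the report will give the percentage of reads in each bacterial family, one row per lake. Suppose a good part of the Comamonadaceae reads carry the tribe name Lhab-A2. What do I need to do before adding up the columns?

These counts arise when each read inherits its nearest reference's label and the labels are pooled upward. That can mislead at genus level: in one version of this database, Lhab-A2 includes both a *Limnohabitans* lineage and a lineage related to *Polaromonas*, so even a perfect match leaves the label unable to name the genus.

My table stops at family, though. Both lineages belong to Comamonadaceae, and separating them would change none of my totals. I will count all Lhab-A2 under Comamonadaceae, divide by each lake's total reads, and fill in the table.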